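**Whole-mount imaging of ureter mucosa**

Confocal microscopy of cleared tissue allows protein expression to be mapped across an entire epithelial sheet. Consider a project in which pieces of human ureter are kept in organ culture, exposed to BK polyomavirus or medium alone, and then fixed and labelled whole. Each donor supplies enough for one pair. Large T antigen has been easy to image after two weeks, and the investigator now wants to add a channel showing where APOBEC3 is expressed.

In resting, differentiated urothelium, detectable APOBEC3 belongs to the late, destructive stage of infection. At two weeks, large T antigen and VP1 may be widespread while APOBEC3 is almost absent. Imaging a larger volume cannot reveal a response that has yet to develop.

Fix both pieces at about day 21. In the stacks, confirm nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact surface. Then measure APOBEC3 separately in infected cells, adjoining virus-negative cells and remote cells, comparing each with the mock. Most positive cells surround extrusion sites and lack viral proteins, so a mask drawn from the viral channel would exclude them. Sample several regions, since the response is patchy.

Three weeks is a workable choice based on limited evidence, and donor, dose or strain may shift it. Viral antigen without extrusion or APOBEC3 calls for longer culture next time, provided mocks remain healthy. A largely destroyed sheet calls for shorter culture. Accept a negative only when late foci are present and a positive control has stained.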